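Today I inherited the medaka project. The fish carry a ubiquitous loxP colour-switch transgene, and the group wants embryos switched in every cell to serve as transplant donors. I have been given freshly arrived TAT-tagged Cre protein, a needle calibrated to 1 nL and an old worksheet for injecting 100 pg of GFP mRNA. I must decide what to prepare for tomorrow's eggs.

That worksheet would probably leave me far short, because protein is delivered once while mRNA keeps making more. Zebrafish zygotes need about 1 ng of TAT-Cre. A tenth of that does nothing visible, half gives mostly mosaics, and clear toxicity is expected around 10 ng. I will therefore start with 1 nL of 1 µg/µL, injected into the single cell. I cannot assume medaka behave identically, so I will also try 0.5, 2 and 5 ng beside mock-injected siblings, and choose the dose giving the most healthy embryos with none of the original colour.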